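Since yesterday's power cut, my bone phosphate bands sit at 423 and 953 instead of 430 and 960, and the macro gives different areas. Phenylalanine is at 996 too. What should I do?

Recalibrate the wavenumber axis. All three bands, including phenylalanine (normally 1003), are 7 cm⁻¹ low, so the instrument has shifted and your macro's fixed windows are catching the wrong parts of the peaks.

Let the laser and detector stabilise for 30 to 60 minutes, reinitialise the grating, and calibrate on silicon at 520.7 cm⁻¹. Confirm with polystyrene at 1001.4 cm⁻¹. If the offset returns or drifts, ask the engineer to check the laser wavelength and grating drive.

Spectra collected since the cut should be recoverable. Check that the offset also holds near 1450 cm⁻¹, add 7 cm⁻¹ to the axis in copies of the files, and rerun the macro. If areas still differ, see whether laser power or acquisition settings reverted to defaults.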